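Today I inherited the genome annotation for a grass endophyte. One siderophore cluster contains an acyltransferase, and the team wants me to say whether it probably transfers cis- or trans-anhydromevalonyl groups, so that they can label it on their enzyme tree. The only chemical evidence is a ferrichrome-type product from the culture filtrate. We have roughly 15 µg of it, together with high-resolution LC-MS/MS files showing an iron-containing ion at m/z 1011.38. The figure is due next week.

Cis and trans ferrichromes break apart by different routes once they are free of iron, whereas their iron complexes give similar spectra. My existing files therefore fit both ferrirubin (trans) and ferrirhodin (cis), and any enzyme label drawn from them would be a guess. There is too little for NMR, but I should not need chemical degradation either.

First comes the essential job of taking out the metal. I will give the aqueous complex 30 minutes at 60 °C with excess 8-hydroxyquinoline, wash it five times with chloroform, and pass the aqueous phase through C18 to desalt it. That recipe was meant for milligrams, so I will risk only part of the stock.

Next I will infuse in positive electrospray and look for a drop of 52.91 Da, to 958.47. I must select that protonated ion and avoid metal adducts. I will start near 35% normalized collision energy in the trap, then move up and down to see whether the pattern holds.

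A trans product should give a crowded spectrum with a prominent 828.399, formed by expelling an internal hydroxyornithine (130.074 Da) while keeping every acyl group. I would also expect acylhydroxyornithine loss at 716.35 and weaker peaks involving serine loss at 759.39 and 629.31. A cis product should give little besides 846.42, 734.37 and 622.32, as it sheds one acyl group after another at 112.052 Da each.

Cis can also produce a small 828.410 by losing an acyl group and water. To tell the two 828 ions apart, I will acquire near 100,000 resolving power and subtract fragment from precursor, which cancels much of any calibration error.

My annotation will say that the product's geometry was assigned by MS/MS and the enzyme's preference inferred from it. The rule has a narrow basis and is untested on molecules with both geometries, so an intermediate spectrum means leaving the branch unlabeled until I have run standards.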